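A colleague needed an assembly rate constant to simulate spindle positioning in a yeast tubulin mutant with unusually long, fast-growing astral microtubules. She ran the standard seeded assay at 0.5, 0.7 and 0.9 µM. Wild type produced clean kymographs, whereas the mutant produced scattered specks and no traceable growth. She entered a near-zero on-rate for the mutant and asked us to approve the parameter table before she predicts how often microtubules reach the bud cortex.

The table should wait, because the mutant's on-rate has not been measured. Its cellular behavior suggests enhanced assembly, which can divert tubulin into polymer or aggregates in solution at standard loadings. Entering a value near zero could reverse the predicted effect on cortical contact.

She should first titrate the pure mutant from the standard range down to about 0.1 µM. If clean elongation appears, she should collect rates at several nearby concentrations and fit v = kC − b, where v is growth rate and C is concentration. Dividing the mutant slope by the wild-type slope gives the relative apparent on-rate for her model, even when the usable ranges are entirely separate.

Should the whole titration fail, she can test equal parts mutant and wild type against wild type at her original totals. A chamber with only 0.45 µM wild type must show no growth before she credits the mutant with sustaining it. This fallback is only lightly tested and needs independent repeats. It also cannot supply a pure-mutant parameter, since the effect need not scale linearly with mutant fraction.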